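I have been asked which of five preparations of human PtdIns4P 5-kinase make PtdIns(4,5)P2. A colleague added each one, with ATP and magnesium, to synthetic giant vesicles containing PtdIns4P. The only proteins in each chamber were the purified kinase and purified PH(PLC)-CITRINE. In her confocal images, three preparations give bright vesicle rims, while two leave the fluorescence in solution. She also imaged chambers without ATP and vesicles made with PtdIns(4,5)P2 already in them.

Most people would score rim fluorescence and keep the preparations that recruit the sensor. Is there any reason for me not to?

I would distrust that screen in Arabidopsis roots, where PH(PLC) can remain cytosolic even when an induced kinase makes abundant PtdIns(4,5)P2. There, every line needs direct lipid measurement. The cause is unsettled, but the suspects are endogenous proteins competing for the lipid and turnover too fast for the sensor to follow.

These chambers contain only purified kinase and sensor. There is no cellular pool of competing proteins, and no phosphatase or phospholipase to remove the product. Binding to defined vesicles is a standard use of this domain, so I will score the images as usual.

With matched acquisition settings, I will subtract background and divide rim intensity by the surrounding solution's intensity. The vesicles made with PtdIns(4,5)P2 are my positive control, and the chambers without ATP set the baseline. Preparations reproducibly above that baseline count as active. If the controls behave, I will recommend the three that give bright rims.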